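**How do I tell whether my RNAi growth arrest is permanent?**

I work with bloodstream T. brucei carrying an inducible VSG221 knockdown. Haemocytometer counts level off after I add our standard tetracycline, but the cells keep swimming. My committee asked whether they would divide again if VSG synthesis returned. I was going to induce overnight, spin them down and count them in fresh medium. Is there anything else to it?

Washing out the standard 1 µg/ml tetracycline is the obvious approach, but that can be hundreds of times what arrest requires. Leftover drug could keep RNAi running and mimic permanent arrest.

Use doxycycline near 300 pg/ml, which is dilute enough to permit recovery despite its potency. With tetracycline-free serum, try 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml. Do your washout with the smallest dose that always matches standard induction. Tetracycline also works at about 2 ng/ml, reportedly less reproducibly. These figures rest on one line, so let your own titration decide.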